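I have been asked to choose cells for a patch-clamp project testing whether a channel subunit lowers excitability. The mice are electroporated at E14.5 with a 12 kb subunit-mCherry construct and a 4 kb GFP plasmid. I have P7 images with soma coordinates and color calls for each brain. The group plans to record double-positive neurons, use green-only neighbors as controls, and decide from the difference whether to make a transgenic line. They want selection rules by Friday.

The natural first move is to patch both classes wherever I find them and credit any difference to the subunit. But that assumes they were equivalent neurons to begin with. The 4 kb plasmid probably penetrates farther from the ventricle, into older cells already on their way out. The 12 kb one should favor later-born neurons that finish nearer the pia, although dilution would suggest the reverse. Excitability can vary with depth and maturity, so delivery could masquerade as a channel effect.

I will start with the coordinates, calculating distance from the pia and subtracting mean double-positive depth from mean green-only depth in each brain. Animals are my replicates, since age and field strength spoil absolute comparisons. A shift of 30–40 µm could easily hide within overlapping bands.

My main recommendation is to rebuild GFP at about 12 kb. That should remove most green-only cells, so controls must come from littermates given an equally long, inert mCherry construct. Recording at matched depths in existing mice would help, but would not guarantee matched birthdates.

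I will keep stocks cold and compare supercoiling on an uncut gel. The new plasmids can go in at 1.5 µg/µL each. Making the old pair equimolar takes 1 µg/µL GFP and 3 µg/µL subunit plasmid, which reaches the approximate DNA limit and leaves the bias.

The evidence behind this is modest, and I cannot calculate our offset from length. My pilot will therefore include an inert unequal pair, its fluorophore swap to check for missed dim cells at depth, and a matched pair that should show no offset.

If the long reporter is unreadable, I can visualize the stagger with 2 µg/µL of a small Cre-switchable two-color reporter and 15–25 ng/µL of a larger Cre plasmid. I would titrate each stock between hemispheres toward equal counts, staying well below 150 ng/µL, where unswitched cells can vanish.

The transgenic decision should wait for recordings with matched constructs.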